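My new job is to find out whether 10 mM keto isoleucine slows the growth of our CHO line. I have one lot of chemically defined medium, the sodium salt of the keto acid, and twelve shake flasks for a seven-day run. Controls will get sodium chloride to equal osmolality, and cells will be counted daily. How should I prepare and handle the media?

Most people would worry about the extra salt, but the sodium chloride control covers that.

I'm more interested in how long the additive will share a bottle with dozens of other compounds. Components left together can keep interacting, until a preparation is no longer what was made. Purified single ribosomes from some bacteria turn up as pairs under the microscope, probably because they find partners after separation.

My version of that drift would be a nutrient disappearing from only the treated medium. If the shortage slowed growth, I would wrongly report direct inhibition.

Keto isoleucine can in fact deplete riboflavin, by more than half on limited evidence, while leaving thiamine essentially intact. This happens even in fresh medium, so prompt use is no guarantee. I'll add the keto acid just before inoculation and exclude light, but both precautions are unproven. I'll therefore assay riboflavin in both finished media by LC-MS with a labelled standard, and follow cell-free flasks through day seven. If the gap exceeds assay variability, four flasks will be controls, four will get keto acid, and four will get keto acid with riboflavin restored to the measured control level.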